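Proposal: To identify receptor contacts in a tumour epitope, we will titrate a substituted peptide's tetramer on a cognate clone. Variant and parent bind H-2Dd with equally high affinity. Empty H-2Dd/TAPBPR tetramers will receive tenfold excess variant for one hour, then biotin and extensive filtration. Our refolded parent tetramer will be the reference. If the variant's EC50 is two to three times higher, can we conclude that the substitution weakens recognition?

Review: Poorer anchoring of the variant would be the usual objection, but the matched affinities answer it.

My concern is that only one reagent is made by displacing a bound helper. A helper that loosens the site it protects can delay even an excellent ligand, and filters remove only what has already come off.

Here TAPBPR weakens peptide binding about 100-fold. After an hour it will remain on the variant tetramer, and you should expect an EC50 around 2.5 times that of fully loaded material, though the size may vary with peptide. A harmless substitution could thus be reported as a receptor contact.

Loading chaperoned H-2Dd takes longer than you allow. Incubate with tenfold peptide over monomer overnight at 4 °C, block, wash, and confirm by SDS-PAGE that the 45–50 kDa TAPBPR band has disappeared. Since even overnight preparations can trail refolded ones two- to threefold, make the parent reference by this same route, and compare the two only when both are free of chaperone.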